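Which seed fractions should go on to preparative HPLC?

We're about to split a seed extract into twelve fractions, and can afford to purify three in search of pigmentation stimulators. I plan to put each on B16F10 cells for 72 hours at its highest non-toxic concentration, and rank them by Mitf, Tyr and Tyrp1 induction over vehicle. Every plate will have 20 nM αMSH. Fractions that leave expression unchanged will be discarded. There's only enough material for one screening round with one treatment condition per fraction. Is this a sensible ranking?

Ranking against vehicle in monoculture is the standard approach, but it can put an active fraction at the bottom. An extract that stimulates melanogenesis can leave those three mRNAs flat while your positive control works, then raise them all when a trace of αMSH is present. Whether seed fractions do so is untested.

With more material, you would check each fraction both with and without low αMSH. With one condition each, give every fraction together with 0.2 nM αMSH. This is called priming.

Add a priming-only control, and keep your vehicle and 20 nM wells. These cost no fraction, so run them beforehand too. The 0.2 nM dose should leave expression unchanged, and needs lowering if it doesn't. The 20 nM dose should raise Mitf and Tyr, though Tyrp1 may not follow.

At 72 hours, calculate 2^(−ΔΔCt) against β-actin, comparing each primed fraction with priming alone. Record the negatives as showing no response under that condition, and freeze any remainder for keratinocyte co-culture. Send the best three hits to HPLC, labelled "active with priming".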